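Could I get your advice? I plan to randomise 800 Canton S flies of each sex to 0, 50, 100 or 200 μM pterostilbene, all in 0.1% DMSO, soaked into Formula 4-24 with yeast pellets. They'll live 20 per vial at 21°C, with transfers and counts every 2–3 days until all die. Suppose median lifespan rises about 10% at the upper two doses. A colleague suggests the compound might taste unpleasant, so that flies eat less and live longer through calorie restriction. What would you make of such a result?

I'd start with what separates treated flies from controls besides the drug's action. Solvent, medium and handling match, so their effects should cancel. Palatability wouldn't cancel, which makes your colleague's suggestion worth sizing up.

To gain 10% through restriction, I'd expect flies to need a substantial, sustained fall in intake, particularly of protein. Your top dose is only about 50 mg per litre. Many bitter compounds need around millimolar levels to suppress feeding strongly, although potent ones act lower, and hunger weakens aversion when flies live on the same food for weeks. The yeast also matters, because fly lifespan responds much more to protein than to calories alone. If the pellets carry less drug than the medium, distaste would push flies towards yeast, which should, if anything, shorten life. Similar gains at 100 and 200 μM also give no hint of growing aversion, though that is weak evidence.

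I'd therefore read the result as a modest, real extension of lifespan by pterostilbene on this diet, with taste-driven restriction an unlikely explanation. Survival alone can't establish the mechanism, and comparing intake and egg laying at 0 and 200 μM would address your colleague's point directly, but I'd run the experiment as planned.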